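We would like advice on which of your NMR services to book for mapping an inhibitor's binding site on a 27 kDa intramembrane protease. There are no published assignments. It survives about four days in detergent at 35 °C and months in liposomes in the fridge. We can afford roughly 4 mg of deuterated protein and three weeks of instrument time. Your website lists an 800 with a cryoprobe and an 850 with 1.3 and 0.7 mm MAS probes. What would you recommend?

Book the 850 with the 1.3 mm probe and work in liposomes. Assignment will take about two weeks, which in detergent would require three or four fresh samples, more than 4 mg comfortably provides. Expect partial assignments, which may well be enough to locate the site.

Make the protein 2H,13C,15N labeled and reconstitute at a lipid-to-protein weight ratio near 0.5, first confirming activity and inhibition with unlabeled material. A rotor takes roughly 1 to 1.5 mg of protein, so you can pack free and inhibited samples from one batch with a little in reserve. Add the inhibitor before pelleting, at a severalfold excess and well above its Kd, and match the DMSO in both.

Book two days first for hNH fingerprints at 55 to 60 kHz and a true sample temperature near 20 °C. Look for proton lines around 100 Hz or better and clear changes with inhibitor. Then spend about fourteen days assigning the better sample, three on hCANH and hCONH spectra of the other, and keep two spare. At this size, the six standard 3Ds matching CA, CB and CO can leave most links ambiguous even with sharp lines. Reserve part of the fourteen days for either a 4D pair that matches CA and CO together (hCOCANH and hCACONH) or a 3D pair that links neighboring nitrogens (hNcacoNH and hNcocaNH), using short trials to see which your sensitivity and time allow. Map the changes onto a structure or predicted model, and test the main cluster with two or three mutants in an inhibition assay, since shifts can also reflect distant conformational changes.

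The main risk is that transmembrane amides remain deuterated after growth in D2O, hiding the very site you want. Check exchange by mass spectrometry on a small trial batch. If it is poor and you cannot refold the protein, use protonated 13C,15N material in the 0.7 mm probe at 100 kHz. That needs only about 0.5 mg per rotor, but gives less signal.

The 800 becomes the better choice if the liposome spectra are broad and the inhibitor or a lower temperature extends survival in detergent to a couple of weeks. If neither route supports sequential assignment, label one or two residue types selectively and assign the perturbed peaks by mutation.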